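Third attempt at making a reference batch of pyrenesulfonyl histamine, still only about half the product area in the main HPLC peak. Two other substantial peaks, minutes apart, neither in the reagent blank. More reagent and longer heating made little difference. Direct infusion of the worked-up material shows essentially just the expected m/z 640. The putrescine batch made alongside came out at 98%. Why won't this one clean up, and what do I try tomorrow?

My best bet is that the reaction is complete and all three peaks are isomers. The m/z 640 ion fits protonated histamine carrying two labels, and with this reagent fully labelled histamine can give three widely separated peaks of that mass. That would explain why more reagent and heat made little difference. The second label can attach to either imidazole nitrogen, while putrescine has no such choice.

That readily explains only two forms, so the structures are uncertain and each peak is worth checking. Singly labelled histamine is less likely, but the ring label can hydrolyse during heating, workup or storage. Infusion can under-represent a component, so it doesn't establish purity.

Tomorrow I would work with the batch you have:

1. Run LC-MS with a volatile mobile phase, or collect the three peaks and infuse each. Separate peaks at 640 support isomers, while 376 indicates one label. Strong excimer emission around 486 nm also suggests two labels, whereas singly labelled material emits mainly around 380 to 400 nm.

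2. Reinject each fraction immediately and after a few hours, diluted in starting mobile phase. A peak that stays single is worth isolating. If the same pattern returns, the forms interconvert and purification won't help. Growth of an earlier peak at 376 means hydrolysis.

3. If you find hydrolysis, shorten the heating, work up promptly in the cold near neutral pH, and store the product dry, dark and frozen. For a remake, try dry dichloromethane at room temperature with about 2.5 equivalents of reagent and 5 of triethylamine for the dihydrochloride.

4. If the isomers are stable and you need just one, isolate the main one by semipreparative HPLC, avoiding TFA, and check it again after drying. Use NMR if you need to assign the isomer.

If this is only for quantifying histamine, you can skip the purified derivative. Label weighed histamine dihydrochloride alongside your samples and sum all confirmed histamine peaks in both, since using one loses signal and biases the result if its share varies. Check recovery in spiked matrix, and that the last peak is resolved from cadaverine, which can elute just before it. If you need a single product, try pyrenebutyric acid NHS ester or OPA labelling, with a fresh calibration.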